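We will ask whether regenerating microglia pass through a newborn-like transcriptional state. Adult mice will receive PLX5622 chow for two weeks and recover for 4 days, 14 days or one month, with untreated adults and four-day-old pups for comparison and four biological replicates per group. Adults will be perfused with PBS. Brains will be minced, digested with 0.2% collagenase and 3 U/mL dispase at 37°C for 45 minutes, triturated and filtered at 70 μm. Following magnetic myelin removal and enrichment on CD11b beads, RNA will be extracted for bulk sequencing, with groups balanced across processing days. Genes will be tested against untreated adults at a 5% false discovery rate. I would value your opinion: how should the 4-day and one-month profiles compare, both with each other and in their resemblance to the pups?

Four days after withdrawal, I picture a sparse population of surviving microglia dividing rapidly and spreading, much as they do in a neonatal brain. By one month, density and ramification should have largely recovered. Could the preparation obscure that contrast?

My first concern is the 45 minutes at 37°C, which will induce Fos, Jun, Egr1, heat-shock genes and some cytokines. However, every group receives that treatment, so much of it cancels against untreated adults. To overturn the comparison, it would have to erase a broad proliferation and maturation programme, which is unlikely in that time. I would simply be cautious about interpreting differences in those stress genes.

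My second concern is that CD11b beads also capture monocytes, neutrophils and border macrophages, which count for more when microglia are scarce and pups are unperfused. That could add some shared signal, and I would check Ccr2, Ly6c2, S100a8 and Mrc1. Still, the adults are perfused and repopulation comes from resident microglia, so I doubt contaminants would account for the overall pattern.

I expect the 4-day profile to differ strongly from untreated adults and to be the closer of the two to the pups, with raised cell-cycle genes such as Mki67 and Top2a and reduced maturity genes such as Tmem119, P2ry12 and Mafb. The one-month profile should have far fewer differentially expressed genes and cluster near untreated adults, with day 14 in between but nearer the adults. The neonatal resemblance will be partial, so I would check how much survives removing cell-cycle genes before calling it a return to a developmental state.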